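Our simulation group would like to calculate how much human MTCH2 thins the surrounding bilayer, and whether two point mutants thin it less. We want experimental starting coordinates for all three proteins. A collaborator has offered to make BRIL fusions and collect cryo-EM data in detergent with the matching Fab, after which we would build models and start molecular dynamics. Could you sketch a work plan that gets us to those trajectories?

Your calculation depends on correctly placed MTCH2 helices, so change the constructs first. A designed BRIL fusion of this protein resolves the BRIL but leaves MTCH2 too indistinct to model, which would give you no experimental coordinates. A nanobody bound to a loop transplanted from UCP1, then enlarged, yields maps at about 3–4 Å and works for both wild-type and mutant MTCH2.

Ask your collaborator to put UCP1 residues 198–218 in place of residues 203–222 in each protein, along with L199V, A200Y and T226A. Each chimera should be purified in undecyl maltoside and mixed with NabFab-compatible nanobody pMb65, the anti-nanobody Fab NabFab and an anti-Fab nanobody at a 1:1.5:2:2.5 molar ratio. After a night at 4°C, the complexes go through size exclusion and onto grids. Processing should end with local refinement masked on MTCH2.

Build the three models from those maps and remove the binders. Then restore the native loop and the three supporting positions computationally, mark them as modeled, and embed those coordinates in your bilayer.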